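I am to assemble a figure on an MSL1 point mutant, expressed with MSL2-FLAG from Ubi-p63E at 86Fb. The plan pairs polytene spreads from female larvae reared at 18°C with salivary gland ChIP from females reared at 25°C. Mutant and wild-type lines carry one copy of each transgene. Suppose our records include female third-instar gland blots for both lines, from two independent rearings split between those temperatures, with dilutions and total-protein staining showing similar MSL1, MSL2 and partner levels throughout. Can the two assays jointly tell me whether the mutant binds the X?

What could stop me from reading these panels together? They would have to describe glands with different amounts of protein. That is a reasonable worry with these transgenes. Adult msl-1-null females making wild-type MSL1 and MSL2-FLAG from this promoter and site contain more of both at 18°C than at 25°C, the reverse of what GAL4/UAS would lead me to expect. Since dosage matters to MSL function, I couldn't justify the pairing just by calling the promoter constitutive.

But the adult effect doesn't decide what happens in glands, and our gland blots do. They match my assays in sex, stage and tissue, cover both lines and the partner proteins, and hold across independent rearings. The levels are similar. Whatever causes the increase in adults, I have no dosage difference to deal with here.

Had those blots differed in either direction, I would first have tried moving both assays to one temperature, and kept the results apart until the key finding held there. As things stand, the job is routine.

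1. I will set up the mutant and wild-type crosses with one copy of each transgene, exactly as for the blots.
2. For spreads, I will rear both genotypes at 18°C, pick third-instar females, and stain and image them together.
3. For ChIP, I will rear both at 25°C and process glands from the same sex and stage in parallel, keeping an input for each sample.
4. Within each assay, I will compare the mutant with the wild-type control reared beside it.
5. I will then ask whether staining and ChIP agree about X binding, and cite the gland blots in the methods.

I am keeping both rearing temperatures and putting the assays in one figure, with no dosage adjustment.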